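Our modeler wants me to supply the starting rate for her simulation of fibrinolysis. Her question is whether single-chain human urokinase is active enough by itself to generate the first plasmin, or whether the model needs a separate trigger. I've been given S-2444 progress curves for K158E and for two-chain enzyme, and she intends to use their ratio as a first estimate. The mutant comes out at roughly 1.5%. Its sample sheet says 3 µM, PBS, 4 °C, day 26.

Her conclusion depends on whether that 1.5% belongs to single-chain molecules, and I can't say that it does. Although plasmin spares K158E, urokinase appears able to cleave it after residue 158. A few refrigerated weeks could produce this much activity. Passing the ratio along might make a trigger look unnecessary simply because our sample already contained active enzyme.

So I need to remeasure. A new preparation goes from dialysis into PBS, pH 7.4, plus 10 mM benzamidine. Just before each run, I'll clear the inhibitor from one aliquot by size exclusion, then immediately assay 100 nM protein against 50 µM S-2444 at 37 °C. I'll subtract the blank and normalize to the two-chain rate at matching concentrations.

Neither the self-cleavage explanation nor weeks of protection is firmly established. I'll therefore follow the ratio from the first day, look for reduction-dependent bands near 36 and 24 kDa, and start over if either indicates activation.

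Fresh protein may give nothing above background. In that case she gets an upper bound and should simulate down to zero, bearing in mind that peptide hydrolysis is only a proxy for plasminogen activation.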